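Anyone reprogramming rat fat stromal cells into oligodendrocytes would assume that gaining the lineage marker O4 means success. Today I read that the factor Sox10 can induce O4 by itself, in flat cells that haven't fully converted, so the stain flatters incomplete recipes.

My other reading concerned the newborn gerbil cochlea. A vector with a "neuronal" promoter can label most inner hair cells there, possibly because the local dose is high, and thin sections easily miss them. Both labels lose their exclusivity in unfamiliar surroundings.

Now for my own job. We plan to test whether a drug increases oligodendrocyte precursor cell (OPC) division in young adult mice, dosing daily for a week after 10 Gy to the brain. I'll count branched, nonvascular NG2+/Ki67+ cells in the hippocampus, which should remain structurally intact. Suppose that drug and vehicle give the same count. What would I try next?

I'm also trusting one label in a changed setting, where it may gather several cell types into one number. NG2 is my O4, and microglia could be my overlooked hair cells. Both counts might be too high, and a drug that reduced microglial division could conceal a gain in OPCs.

In young adult rats, dividing microglia increase about eightfold a week after this dose, and can be NG2+ and branched without a lesion. In mice that's only a suspicion, but I can't call these cells OPCs until I've checked. Shape helps in the fat cultures and won't help here.

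Before changing the dose, I'll stain Ki67, NG2 and the microglial marker Iba1 together in all groups, including shams. Using 0.5 µm confocal steps, I'll measure the Iba1+ share of each count, then compare only nonvascular NG2+/Iba1− dividing cells.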